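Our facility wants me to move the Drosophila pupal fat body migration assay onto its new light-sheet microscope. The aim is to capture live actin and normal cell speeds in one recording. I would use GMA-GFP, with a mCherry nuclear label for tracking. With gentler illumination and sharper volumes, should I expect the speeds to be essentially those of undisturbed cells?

I can't count on that. GMA-GFP can change these cells' speed even when actin looks excellent, as can Utrophin-GFP, and a gentler microscope leaves the reporter in place. Tracking nuclei doesn't remove it either. LifeAct-GFP can label pupal fat body without a detectable speed effect, so I'll use that. Because our line is unchecked, I'll film siblings with and without it under identical light-sheet settings, matching body region and averaging nuclear speeds per pupa. I'll report the labelled cells' speeds only once the confidence interval for the difference excludes a meaningful bias.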